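A stock's own quirks are easily mistaken for experimental findings.

Blackleg fungus is classified by the lesions it makes on canola carrying a resistance gene. Some plant backgrounds weaken that resistance, for unknown reasons, so the fungus appears to have overcome a gene that still recognises it.

The bacterium Bacillus subtilis WB800 has leftover cloning DNA in its chromosome. A PCR test for a newly introduced plasmid can therefore be positive when nothing went in. In both cases, the host supplies the result.

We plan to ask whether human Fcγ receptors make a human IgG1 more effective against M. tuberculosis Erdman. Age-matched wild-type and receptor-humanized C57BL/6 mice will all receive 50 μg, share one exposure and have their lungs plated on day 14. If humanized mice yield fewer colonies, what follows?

This design assumes that the two hosts would score alike untreated, so any inherent gap counts as antibody action.

| Host | Own contribution | Mistaken reading |
|---|---|---|
| Canola | Weak resistance | Virulent fungus |
| Bacillus | Vector remnants | Successful transformation |
| Humanized mouse | Low early burden | Better protection |

Untreated humanized mice can carry fewer lung bacteria at two weeks and catch up by four. The evidence is limited and the mechanism unknown, but your result could arise with an inert antibody.

Include control-antibody groups and measure protection within each strain. Replace the wild-type date with about day 21, dosing on days −1 and 10. This lets the early gap narrow while finishing before anti-human IgG rises at four to five weeks.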